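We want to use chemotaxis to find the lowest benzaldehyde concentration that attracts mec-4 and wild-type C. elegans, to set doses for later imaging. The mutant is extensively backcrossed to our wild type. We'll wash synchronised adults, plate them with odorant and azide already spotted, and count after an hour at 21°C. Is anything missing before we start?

Most people would ask about genetic background, but your backcrossing largely answers that.

My concern is that both strains get a time allowance designed for healthy animals. Anything that takes longer to get going can then seem not to respond at all. Prion researchers meet this when brain slices from normal mice look undamaged at an endpoint adapted from faster, engineered slices, although their neurons die weeks later.

Your slow case is mec-4, which clumps for about 15 minutes after a wash. Meanwhile, the weakest spots are spreading and evaporating. The resulting bias is an inference, but you would probably set the mutant's threshold too high, and might miss that it outperforms wild type. Because the stimulus itself changes, a longer assay alone won't repair this, and neither will dropping worms that remain at the origin.

Start both strains on blank plates and give them 15 minutes. When you can see that the clumps are gone, spot 1 µL of odorant and 1 µL of solvent. Five minutes on, add 1 µL of 1 M azide to each. Use one duration, longer than 2 hours, for every dilution, and base your thresholds solely on worms trapped at the spots.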